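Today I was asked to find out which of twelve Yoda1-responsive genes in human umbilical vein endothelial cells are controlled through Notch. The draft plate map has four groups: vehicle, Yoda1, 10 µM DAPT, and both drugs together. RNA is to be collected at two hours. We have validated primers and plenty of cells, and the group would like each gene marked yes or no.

Four groups will leave me stuck on any gene that drops by a quarter or a third. DAPT can take about that much off Yoda1-evoked calcium entry, upstream of Notch. Only near-complete losses would be hard to explain that way.

My biggest change is to add 5 µM GI254023X, with and without Yoda1. It suppresses Notch1 cleavage through ADAM10, and I expect it to leave calcium alone. I'll confirm the block by blotting at 30 minutes.

Next comes a sister plate for fura-2, with identical drug exposure, because little is known about how DAPT's calcium effect varies between cell types. For each trace I'll take the area above baseline over the same interval, including the sustained phase, and remove its no-Yoda1 control. One minus the inhibitor-to-vehicle area ratio gives the fraction lost.

A gene earns a provisional yes if GI254023X also lowers it while calcium holds steady, pending NOTCH1 knockdown with its own calcium check. If both drugs stop cleavage but only DAPT lowers the gene, I'll mark it as a suspected upstream effect.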